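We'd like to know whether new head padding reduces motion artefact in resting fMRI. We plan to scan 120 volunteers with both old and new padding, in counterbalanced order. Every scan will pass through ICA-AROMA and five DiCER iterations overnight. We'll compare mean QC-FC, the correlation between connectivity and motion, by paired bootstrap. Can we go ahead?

Your test varies the people while treating one computed version of their data as definitive. Uncertainty introduced by the computation then goes uncounted. Tests for weak gene flow between species show a similar pattern, since a verdict that looks decisive within one analysis can vanish under another.

Here each scan gets one randomly started ICA, so you could credit the padding with a difference that reprocessing would erase, or miss a real benefit.

ICA-AROMA's chance variation remains in the cohort mean, and DiCER inflates it until identical scans can score over 0.1 apart. Schedule about ten differently seeded passes, redoing everything from the ICA onward. Bootstrap the run-averaged difference, and report the mean and range across passes for each padding and for their difference.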